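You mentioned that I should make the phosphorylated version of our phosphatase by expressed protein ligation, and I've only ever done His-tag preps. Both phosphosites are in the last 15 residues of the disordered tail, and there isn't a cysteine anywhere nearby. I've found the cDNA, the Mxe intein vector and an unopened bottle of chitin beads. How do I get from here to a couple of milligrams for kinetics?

You'll express the phosphatase without its tail, release it from the intein as a thioester, and join it to a bought phosphopeptide that begins with cysteine. That means introducing one cysteine, which a disordered tail usually tolerates.

Choose the junction first, a few residues upstream of the first phosphosite, ideally replacing a serine or alanine. The preceding residue matters: Gly is a good first choice, as it tends to resist premature cleavage in the cells and ligates well. Ala, Phe or Tyr is a good backup. Lys, Arg and Gln often cleave early, while Asp, Glu, Pro, Val and Ile are best avoided. Clone the truncated cDNA directly against the intein, with no stop codon or extra residues. Gly doesn't release well in every protein, so check in a small prep that the fusion stays intact and then cleaves on the beads. Then order about 20 mg of peptide at 95% purity with a free N-terminus, plus the unphosphorylated version.

Grow 2 to 4 litres in BL21(DE3), inducing with 0.3 mM IPTG overnight at 18 °C, and aim for 10 mg to allow for losses. Lyse in 50 mM HEPES and 500 mM NaCl at pH 7.2, without DTT or mercaptoethanol, which trigger cleavage. Load slowly onto about 10 mL of beads per litre of culture, wash well, and leave in buffer containing 100 mM MESNA for 16 to 40 hours at 4 °C. For Gly, use 200 mM overnight, at room temperature if the enzyme tolerates it. Elute and check the intact mass, which should be 124 Da above the free acid.

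Ligate straight away, trying a small aliquot alongside a no-peptide control. Use 50 to 100 µM protein, 1 mM peptide, 30 mM MPAA as catalyst and 2 mM TCEP overnight, again at room temperature if tolerated. Readjust the stocks to pH 7 first, as all three additives are acidic. Look for a 2 kDa gel shift, then purify by ion exchange, since gel filtration won't remove unligated protein.

Your particular trap is that the phosphatase may dephosphorylate itself. Include a reversible inhibitor suited to its family, remove it just before assaying, and check the mass before and after the kinetics. If the phosphates won't survive, order nonhydrolysable phosphonate analogues. Use the unphosphorylated ligation product as your control, comparing it with wild type to check that the cysteine is harmless.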